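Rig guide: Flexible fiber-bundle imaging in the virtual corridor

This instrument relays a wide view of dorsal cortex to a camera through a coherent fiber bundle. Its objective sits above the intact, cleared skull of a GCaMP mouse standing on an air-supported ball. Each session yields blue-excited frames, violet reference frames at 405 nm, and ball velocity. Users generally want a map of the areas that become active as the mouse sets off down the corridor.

1. Choose a glass skull replacement when practical. Under cleared bone, shifts in blood absorption at running onset can brighten and then slowly darken even calcium-insensitive fluorescence. Glass mostly removes the brightening but leaves the darkening.

2. Always record companion GFP-only mice, matched in surgery, labeling pattern, optics, task, and drugs. They are the essential measure of what the rig reports without calcium sensing.

3. Give both groups the same correction and express signals as (F − F0)/F0, with F0 measured at standstill. Compare areas at equal ball speeds, since movement affects blood flow.

4. Trust the correction only if GFP traces become flat immediately after onset and later. Violet and blue light sample blood differently, so the reference alone proves little. Published evidence is sparse, which makes this local check necessary.

5. Map indicator minus GFP, bootstrapping animals before onsets. Mark only clear excesses as active, because differing backgrounds make subtraction inexact.

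6. Verify important areas with somatic two-photon imaging or electrodes, which provide independent evidence.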